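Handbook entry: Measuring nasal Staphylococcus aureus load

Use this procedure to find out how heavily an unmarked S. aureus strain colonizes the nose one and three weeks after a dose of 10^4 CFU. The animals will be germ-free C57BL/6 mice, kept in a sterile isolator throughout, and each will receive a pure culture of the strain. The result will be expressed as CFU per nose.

The standard readout is a plain plate count, whose weakness is that it cannot tell one S. aureus strain from another. In conventional purchased mice, a different strain can make a failed inoculation look successful, so recovered colonies need spa typing. Here the mice have no residents, the isolator excludes outside bacteria and the culture is pure. A second strain has no way in.

1. Review the routine isolator sterility records and inoculum purity plate, because these document the conditions that make counting sufficient.
2. Plate dilutions of the dosing suspension, since the delivered dose can differ from the intended one.
3. Collect nasal tissue aseptically at each endpoint and homogenize it in 1 mL of sterile buffer, so that all samples are comparable.
4. Spread 0.1 mL of each tenfold dilution and count plates with 30 to 300 colonies where possible, because crowded plates undercount.
5. Multiply the count by the dilution factor and by 10, because you plated a tenth of a milliliter.

Record this value as the load of the administered strain, without further typing.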